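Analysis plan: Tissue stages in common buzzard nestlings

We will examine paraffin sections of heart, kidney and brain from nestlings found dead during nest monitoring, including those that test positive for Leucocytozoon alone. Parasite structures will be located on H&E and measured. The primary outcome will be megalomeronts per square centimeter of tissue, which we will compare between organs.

A thick wall and cytomere-like contents will not suffice for classification, since a vessel wall around apparent meronts can mimic a megalomeront capsule and would inflate the count. This pattern is so far confined to very few tawny owls carrying lSTAL5, and its occurrence in buzzards is unknown.

Every structure without a visible central body (the enlarged host nucleus) will therefore be followed through further H&E levels. An adjacent section will be stained for smooth muscle actin, with normal vessels as internal controls. Readers will score the wall and encircling layers, excluding neighboring capillaries, and record any cellular lining, luminal erythrocytes or branches. Neither blood nor actin will be decisive alone, because ruptured megalomeronts can contain blood and actin staining of true megalomeronts has yet to be characterized.

Structures with actin labeling, at least one vascular feature and no central body will be reported as intravascular clusters consistent with meronts. Unresolved structures will be described and tabulated as undetermined. Only those with a central body within one enlarged host cell will enter the primary outcome.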